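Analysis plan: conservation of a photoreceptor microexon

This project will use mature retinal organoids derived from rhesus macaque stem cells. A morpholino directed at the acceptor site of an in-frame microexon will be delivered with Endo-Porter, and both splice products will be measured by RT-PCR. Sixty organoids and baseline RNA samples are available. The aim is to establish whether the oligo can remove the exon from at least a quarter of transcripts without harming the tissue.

Efficacy will be judged at day 28, because skipping in mature organoids can climb for weeks and an early endpoint could reject a working oligo. We will compare single and weekly 10 µM doses with age-matched oligo controls, calculating 100 × skipped / (skipped + full-length) each week. A shortfall will prompt longer culture or additional doses first, since concentrations from about 25 µM risk toxicity. Support for this timing is limited and may not extend to macaque tissue, so weekly harvests will test the trend and lactate dehydrogenase release will track damage.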